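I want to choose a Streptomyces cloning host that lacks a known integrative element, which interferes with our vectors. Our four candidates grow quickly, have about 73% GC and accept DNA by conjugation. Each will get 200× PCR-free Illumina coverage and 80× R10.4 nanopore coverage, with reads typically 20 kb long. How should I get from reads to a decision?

Most people would ask whether your DNA is too fragmented, but 20 kb reads dispose of that.

More important, you are selecting on a negative, and any detection step with sequence preferences can manufacture negatives. Even validated probes for individual malaria species can leave parasites unstained, possibly because their RNA targets fold shut.

For you, that step would be the Illumina graph from which hybrid SPAdes and Unicycler start. At extreme GC they can inherit large gaps, probably from library bias, despite generous coverage. You could pick a host that carries the element.

Not every laboratory sees such losses, so check each candidate. Assemble its long reads independently. With R10.4 above about 40×, short-read polishing adds little. Align that assembly with a hybrid at the nucleotide level, and map raw long reads to a genome carrying the element. Choose a host whose assemblies and reads all lack it, ideally with reads crossing the empty site.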